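Arterial spin labelling measures brain blood flow by magnetically tagging water in blood. To separate tissues within a voxel, the usual model sets the signal from cerebrospinal fluid to zero. Tagged water does reach that fluid, however, and the fit credits it to grey matter, overstating flow.

A polymer's viscosity can be measured by watching a step in a thin film flatten. On a nonstick coating, a film of long chains also slides appreciably. A model that forbids sliding explains the extra speed with a viscosity severalfold too low, and still fits well.

In both, a wrong assumption is paid for by the quantity being measured.

**Exercise.**

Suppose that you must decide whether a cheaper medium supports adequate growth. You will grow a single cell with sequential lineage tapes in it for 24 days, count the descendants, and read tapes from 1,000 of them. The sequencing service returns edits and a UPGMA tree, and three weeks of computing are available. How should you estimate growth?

**Solution.** The supplied tree invites you to hold an uncertain input constant, leaving other parameters to absorb its mistakes. Its topology corresponds to the silent fluid or the forbidden sliding, and division times to flow or viscosity. An ancestor can carry only the leading edits common to all its descendants, so misplaced cells probably force early divisions. A poor medium could then pass.

On limited evidence, re-dating a fixed UPGMA topology with an editing model can more than double the growth estimate. No single extra term repairs a tree, so free the whole topology: run SciPhy jointly with the origin at 24 days, which takes about two weeks. The fallback is to multiply every UPGMA branch by 24 over the root height and fit growth on those times. Estimate the sampling fraction, as imposing the counted one can also distort the net rate r. Before judging the medium, compare exp(24r) with the count.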